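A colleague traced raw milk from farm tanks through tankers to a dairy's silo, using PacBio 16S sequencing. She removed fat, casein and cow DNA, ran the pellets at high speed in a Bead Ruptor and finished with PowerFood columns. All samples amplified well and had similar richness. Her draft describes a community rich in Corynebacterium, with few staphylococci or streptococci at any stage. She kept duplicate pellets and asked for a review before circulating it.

The scarcity of those two groups may partly reflect the extraction. Without prior digestion, even intense beating can leave Staphylococcus and Streptococcus underrepresented and Shannon diversity reduced, probably because some walls stay intact. Yield and richness barely reveal this, yet the distortion can rival real differences between milks.

She should extract the duplicates as follows.

1. Take up each pellet in 450 µL Solution MBL containing 100 U mutanolysin and lysozyme. The lysozyme dose is uncertain, but 25 µg/mL final is reasonable if recorded and held constant.
2. Hold at 37 °C and 350 rpm for 30 minutes.
3. Add 10 µL of 12.5 mg/mL proteinase K and continue at 55 °C and 350 rpm for 30 minutes. Neither digestion needs an hour.
4. Heat at 70 °C for 10 minutes, then move the lysate into a PowerBead tube.
5. Beat at a validated setting, with a minute on ice halfway through any hard programme.
6. Finish the column purification, apply 35 µL PCR-grade water, wait one minute and spin at 13,000 × g for one minute.
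7. Amplify with the fewest cycles that work reliably for the sparsest samples, since extra cycles also reduce diversity.

She should settle step 5 beforehand, because top speed is not automatically best. Gentle treatment may represent some genera better while missing Corynebacterium. She should digest a whole-cell mock containing that genus, staphylococci, streptococci and Gram-negatives, try gentle and hard programmes on her own machine, and pick the result nearest its true makeup.

Enzymes have not helped consistently in every laboratory, and higher diversity alone does not prove accuracy. She should therefore extract replicates of one milk both ways and compare genus shares, generalized UniFrac distances and exp(−Σ p ln p), where p is each taxon's share. Digestion is dispensable only if the differences fall within replicate variation.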